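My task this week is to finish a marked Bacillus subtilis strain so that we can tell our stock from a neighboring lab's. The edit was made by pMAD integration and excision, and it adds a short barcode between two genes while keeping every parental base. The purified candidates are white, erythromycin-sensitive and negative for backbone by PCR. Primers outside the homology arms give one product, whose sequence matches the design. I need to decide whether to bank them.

Is there anything these checks could miss that matters for this job? The case I remember concerns knockouts. When pMAD is used to delete a B. subtilis gene, some clones acquire a copy of that gene somewhere else, although the parent had just one. A perfect junction and a lost vector then fail to prove that the gene is gone, and it takes a PCR with both primers inside the deleted sequence to settle the matter.

This edit removes nothing, however. There is no deleted sequence in which to place primers, and no lost function for a stray copy to restore. My claim is simply that the barcode is present at the intended site and that the plasmid has left.

The usual evidence answers both questions. Primers outside the arms tie the product to the right chromosomal position, and its sequence confirms the barcode. The backbone PCR agrees with colony color and antibiotic sensitivity that the vector is gone.

I will freeze two independent clones, file their traces and enter them in the strain list as verified.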